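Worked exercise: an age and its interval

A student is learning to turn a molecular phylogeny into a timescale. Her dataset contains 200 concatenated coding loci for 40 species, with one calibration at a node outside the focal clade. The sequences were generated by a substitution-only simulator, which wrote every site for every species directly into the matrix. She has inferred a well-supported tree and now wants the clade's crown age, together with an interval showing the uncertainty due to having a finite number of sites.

The matrix came straight from a simulator, so every column is homologous by construction and nothing is missing. With real reads, choices about assembly, alignment and incomplete samples can alter relative branch lengths, and an externally calibrated age must be checked across those choices. Here nothing was assembled, the true alignment is known, and a completeness filter would remove no species. The ordinary bootstrap of one matrix answers her question.

First, she estimates maximum-likelihood branch lengths under an appropriate substitution model and roots the tree with the outgroup. She uses the matrix as supplied, since realigning it could only introduce errors.

Second, she draws several hundred bootstrap matrices by sampling sites with replacement, or whole codons if the simulator evolved codons as units. She re-estimates branch lengths for each on the fixed topology, so that the focal node exists in every replicate.

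Third, she prepares a treePL configuration giving the tree, the number of sites and the calibration. She identifies the calibrated node as the common ancestor of two tips. If its age is known exactly, she sets the minimum and maximum to that value.

Fourth, she primes the run, adopts the recommended optimizer settings and cross-validates smoothing across a wide range. Large smoothing values favor nearly constant rates, while small values allow neighboring branches to differ. She selects the value with the lowest prediction error.

Fifth, she dates the original tree and all the replicates. She reports the original tree's crown age and the central 95% of the replicate ages, stating the model, calibration and smoothing used.

This interval measures the sampling uncertainty she asked about, given those settings. She can finish by comparing it with the age in the generating tree. A large discrepancy would direct her to the substitution model, the rate assumptions or the configuration.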